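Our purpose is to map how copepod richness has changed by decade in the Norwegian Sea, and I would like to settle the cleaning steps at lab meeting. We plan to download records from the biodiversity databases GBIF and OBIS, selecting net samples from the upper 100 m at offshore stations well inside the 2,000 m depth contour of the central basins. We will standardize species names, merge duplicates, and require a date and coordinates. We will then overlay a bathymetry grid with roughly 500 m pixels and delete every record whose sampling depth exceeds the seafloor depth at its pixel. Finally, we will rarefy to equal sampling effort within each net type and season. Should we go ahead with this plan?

The seafloor at the selected stations lies at least 2,000 m down, while the deepest sample comes from 100 m, leaving a clearance of 1,900 m or more. Gridded bathymetry in deep water is typically wrong by tens of metres, and occasionally by a few hundred where soundings are sparse. Even a slope of 10 degrees changes the depth by only about 90 m across a 500 m pixel. These errors together fall far short of the clearance, so the grid should not cause valid samples to be deleted.

Older positions are less precise, which could matter if the filter removed early records preferentially. A position rounded to a tenth of a degree, or fixed by celestial navigation, is off by roughly 5 to 10 km. From well inside the central basins, water shallower than 100 m is generally a hundred kilometres or more away. Such a displacement leaves the record over deep water, so the filter should treat all decades alike and remove almost nothing.

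Uneven effort is potentially a much larger influence, since a decade with 1,000 hauls will reveal more rare species than one with 50. Gear matters too, because a copepod 0.2 mm wide passes through a 500 µm mesh but is largely retained by a 180 µm mesh. Seasonal descent also takes some species hundreds of metres below the sampled layer. Rarefying within net type and season addresses these differences directly.

Overlap between GBIF and OBIS could double the apparent number of samples from a shared dataset, and synonyms could make one species count as two. Standardizing names and merging duplicates both come before rarefaction, so these are dealt with before they can distort either effort or richness.

The plan can go ahead as written. The depth filter is very unlikely to discard legitimate records at these stations, and the remaining steps suit a comparison of richness by decade.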